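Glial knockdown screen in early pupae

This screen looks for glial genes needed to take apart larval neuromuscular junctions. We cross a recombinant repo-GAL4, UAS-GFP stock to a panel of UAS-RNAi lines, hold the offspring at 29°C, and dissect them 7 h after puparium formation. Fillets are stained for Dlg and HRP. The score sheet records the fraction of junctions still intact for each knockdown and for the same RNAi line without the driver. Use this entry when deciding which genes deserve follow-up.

Every knockdown score includes whatever arrest the driver stock causes by itself. For repo-GAL4, including GFP recombinants, that can be roughly half to two-thirds of junctions. RNAi-only animals lack the driver chromosome, so against them an entire panel of irrelevant genes can look like hits.

1. Put driver × library background strain in the first batch, alongside the knockdowns and RNAi-only crosses. Drop an RNAi line if you need room, since every hit depends on this control.
2. Use the exact recombinant used for screening. Arrest might come from GAL4, its insertion site or linked variants, so another repo stock is no substitute.
3. Test a second glial driver, such as Gliotactin-GAL4, by itself at the same time. You will need it for confirmation, and it may have a baseline of its own.
4. Give all genotypes the same temperature history and stage them as white prepupae, because both age and temperature affect dismantling.
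5. Score muscle 4 in A3. Record continuous Dlg around boutons without filopodia as postsynaptic arrest, and two or more distinct, linked HRP boutons as presynaptic arrest. Keep separate columns, because their backgrounds can differ.
6. Rank genes by knockdown proportion minus the higher control proportion. Obtain confidence intervals by resampling animals, as junctions in one pupa are not independent. Even arrest at three-quarters of junctions may be entirely background.
7. Backcross or replace a driver with a high baseline before continuing. If two-thirds of junctions already persist, only a third remain to reveal an effect, however many pupae you dissect.
8. Confirm hits with an independent, low-baseline driver, and check developmental landmarks to exclude a general delay.

The expected baseline rests on little evidence and may differ with stock and temperature regime. Always subtract the value you measured. If it is near zero, continue screening with that driver.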